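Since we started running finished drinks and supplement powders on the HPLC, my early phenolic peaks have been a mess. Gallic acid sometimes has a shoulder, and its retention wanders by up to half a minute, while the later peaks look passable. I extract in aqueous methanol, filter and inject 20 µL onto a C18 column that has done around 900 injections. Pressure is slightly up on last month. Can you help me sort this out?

The likeliest cause is that your sample solvent is stronger than the starting mobile phase, which distorts early peaks while later ones refocus. Inject one extract at 5 µL, then at 20 µL after diluting fourfold with acidified water. If both look better, adopt the dilution, aiming for a methanol content near your starting conditions.

Next comes pH, because acids and minerals in these products can shift gallic acid's ionisation and retention. Keep the aqueous mobile phase and samples around pH 2.5 to 2.8, using 0.1% formic acid or, for UV only, a phosphate buffer for firmer control. Allow at least ten column volumes of re-equilibration, and start with 3 to 5% organic, since ordinary C18 can lose retention in pure water.

If repeated injections of a standard in starting mobile phase also show the shoulder, suspect a fouled inlet, which would fit the pressure rise. Replace any guard cartridge, then flush with 95% water to remove sugars and salts, followed by acetonitrile. If the shoulder survives that, replace the column.

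For these samples, a guard column and centrifuging before 0.2 µm filtration are worthwhile. If you add solid-phase cleanup, check recovery, as gallic acid easily washes through C18 cartridges.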